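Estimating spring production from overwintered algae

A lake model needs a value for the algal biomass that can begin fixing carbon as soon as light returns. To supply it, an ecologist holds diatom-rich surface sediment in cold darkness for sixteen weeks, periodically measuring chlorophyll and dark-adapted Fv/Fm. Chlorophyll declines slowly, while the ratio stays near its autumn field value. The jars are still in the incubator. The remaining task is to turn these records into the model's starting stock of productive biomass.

Before chlorophyll can be entered as productive biomass, the cells must be shown to transport electrons in the light. Fv/Fm gives only the potential efficiency of whichever photosystem II units still fluoresce. It can stay around 0.5 after transport has become undetectable, so scaling chlorophyll by it could predict substantial production from an idle population.

Dark-adapt a subsample from each jar for a fixed period of at least five minutes, then record a rapid light curve, raising irradiance E in 20-second steps through a range that saturates fresh material. From fluorescence in the light, F, and its pulse-induced maximum, Fm′, obtain Y = (Fm′ − F)/Fm′ and the relative electron transport rate, rETR = 0.5 × Y × E.

Only jars with measurable transport support an immediately active stock, and converting this relative rate to carbon requires separate calibration. Earlier dates without curves document variable fluorescence alone. Where transport is undetectable, restore favourable conditions and repeat the curves for a week or longer, since dormant cells may contribute after a lag. How commonly sediment diatoms behave this way is uncertain, so the model input must be measured.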